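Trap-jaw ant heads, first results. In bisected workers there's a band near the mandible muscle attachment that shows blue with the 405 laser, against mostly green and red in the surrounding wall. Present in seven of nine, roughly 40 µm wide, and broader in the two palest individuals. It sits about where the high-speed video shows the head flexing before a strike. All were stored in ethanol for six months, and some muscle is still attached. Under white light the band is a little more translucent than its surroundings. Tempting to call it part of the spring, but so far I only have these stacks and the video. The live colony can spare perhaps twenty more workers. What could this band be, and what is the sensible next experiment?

My best bet is resilin-rich or weakly sclerotised cuticle. Both look translucent, and chitinous cuticle also fluoresces blue at 405 nm, so your stacks cannot separate them. The broader band in pale workers, which may be young, fits incomplete tanning. Less likely, you are seeing attached tendon or muscle, so check in orthogonal views that the band lies within the wall.

Next I would run a reversible pH test on six fresh workers, three dark and three pale:

- Bisect the heads in PBS, pick away the muscle, and cut across the band so buffer can enter. Avoid KOH, which removes protein.
- Image at pH 7, 2, 12 and 7 again, allowing about 20 minutes each and keeping exposure fixed. Use widefield UV excitation, ideally 330 to 365 nm, since 405 probably excites resilin poorly.
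- Include a dragonfly wing vein joint as a positive control, and measure the neighbouring wall too.

Reversible dimming in acid and brightening in alkali would support resilin. If the result is ambiguous, try anti-dityrosine staining on cryosections. A band found only in pale workers points to maturation. If it is resilin but its edges are unclear, Acridine Orange (488 nm excitation, 520 to 580 nm emission) may outline it. This stain suits froghopper and planthopper springs but is not specific, so in ants check it against your UV images.

Calling it a spring needs mechanical evidence, because it could be a hinge that lets stiffer cuticle store the energy. Save the remaining workers for tracking markers on either side during strikes and for loading fresh, wet heads to measure stiffness and recoil. Film each ant before dissecting it, so anatomy and movement are paired.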